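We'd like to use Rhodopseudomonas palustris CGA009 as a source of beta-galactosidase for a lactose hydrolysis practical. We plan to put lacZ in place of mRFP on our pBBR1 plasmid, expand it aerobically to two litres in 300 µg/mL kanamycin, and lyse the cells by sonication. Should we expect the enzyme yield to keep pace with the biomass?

Scaling up gives a costly product many generations in which to be abandoned. Nonproducers that survive will breed faster, so healthy growth is no guarantee of output. Yeast editing offers an example: with a CRISPR plasmid containing a duplicated promoter, the biggest colonies are often unedited, probably having deleted the burdensome machinery. Your nonproducers would be cells lacking the whole plasmid, giving a large pellet with little enzyme.

Expect a poor yield. Although kanamycin maintains the mRFP version in this strain, it leaves the lacZ version below one copy per chromosome, with roughly a third of the activity that gentamicin gives. Slow, incomplete killing is probably responsible, and the shortfall at your scale may differ.

Change to a gentamicin marker and use 300 µg/mL from the first plate onward. Make sure that it halts wild type promptly, with no recovery over ten days on drug-free agar. Before filling the large flasks, check the lacZ starter by qPCR, looking for several marker copies per copy of chromosomal dxs.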